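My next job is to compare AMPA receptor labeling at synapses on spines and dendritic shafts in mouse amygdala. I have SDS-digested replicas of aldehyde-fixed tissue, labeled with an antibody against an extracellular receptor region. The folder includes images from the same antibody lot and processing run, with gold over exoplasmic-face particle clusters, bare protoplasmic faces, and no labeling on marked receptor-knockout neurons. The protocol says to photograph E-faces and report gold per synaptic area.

Is there any reason to doubt the choice of face? There would be if it rested only on the immunogen. K57/1, raised against an extracellular loop of Kv4.2, labels the P-face in fixed rodent amygdala, so an E-face survey with that antibody could miss nearly everything. Here, though, both faces have already been inspected with our antibody in our preparation. The gold is on the predicted face and depends on the receptor. I can follow the protocol as written.

1. I will code the replicas by animal and sample dendritic E-faces systematically, without favoring heavily labeled fields.

2. I will identify postsynaptic areas by their clusters of intramembrane particles, using one structural criterion throughout. Qualifying clusters with no gold will stay in the sample.

3. I will assign each synapse to a spine or shaft from the shape and continuity of the membrane, leaving out profiles I cannot classify.

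4. I will photograph at one calibrated magnification and avoid steeply sloping membrane, where the projected area would be too small.

5. I will outline each cluster, measure its area, and count its gold, applying the same narrow edge allowance everywhere to account for antibody length.

6. I will divide each count by its area and subtract the background density from the knockout neurons' E-faces.

7. I will calculate spine and shaft averages for each mouse and compare them within animals, so that many synapses from one mouse do not pass for independent replicates.

The figure will show gold on the E-face, and the legend will describe the values as labeling densities, because some receptors go unlabeled. No further pilot is needed to settle the side, so I can book the microscope.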